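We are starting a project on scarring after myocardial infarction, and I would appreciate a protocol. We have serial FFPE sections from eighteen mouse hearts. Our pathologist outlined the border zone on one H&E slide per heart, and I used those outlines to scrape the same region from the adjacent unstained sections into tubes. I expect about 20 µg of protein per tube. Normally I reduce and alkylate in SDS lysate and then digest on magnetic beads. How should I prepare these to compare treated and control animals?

Your normal workflow suits these samples. I would change it if you were extracting the H&E slides themselves, because exposing that kind of lysate to DTT and iodoacetamide can sharply cut peptide recovery, apparently owing to eosin. In that case you would wash the protein on beads before those reactions. Here the H&E slide was only a map, and the tissue in your tubes is unstained, so go ahead and treat the lysate directly.

Dewax the material if you have not already done so. Heat it in your usual way to extract and de-crosslink, using pH 8 buffer with 2% SDS and 300 mM Tris. Spin out the debris and check the protein concentration. Give the supernatant 45 minutes with 10 mM DTT at 50 °C, cool it, and give it 45 minutes with 20 mM iodoacetamide in the dark at 22 °C.

For SP3 capture, use a tenfold mass of beads, which is 200 µg for your expected 20 µg of protein. Pipette in 2.5 volumes of acetonitrile and put the tubes on a shaker for 10 minutes. Move them to a magnetic rack, aspirate, and wash the pellet with 70% ethanol twice and acetonitrile once.

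Suspend each pellet in 80 µL of 50 mM ammonium bicarbonate. At 1:50, you need 0.4 µg of trypsin for the overnight incubation at 37 °C. Add another 0.4 µg in the morning and continue for four hours.

Traces of SDS can persist, so clean the peptides too. Adjust to 1% formic acid and then to 95% acetonitrile, in that order for better recovery. Let them bind for 10 minutes, rinse the beads with acetonitrile and recover the peptides in 2% DMSO.

Measure the eluates with a fluorometric assay to set your injection amounts, and spread treated and control hearts evenly across preparation batches.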